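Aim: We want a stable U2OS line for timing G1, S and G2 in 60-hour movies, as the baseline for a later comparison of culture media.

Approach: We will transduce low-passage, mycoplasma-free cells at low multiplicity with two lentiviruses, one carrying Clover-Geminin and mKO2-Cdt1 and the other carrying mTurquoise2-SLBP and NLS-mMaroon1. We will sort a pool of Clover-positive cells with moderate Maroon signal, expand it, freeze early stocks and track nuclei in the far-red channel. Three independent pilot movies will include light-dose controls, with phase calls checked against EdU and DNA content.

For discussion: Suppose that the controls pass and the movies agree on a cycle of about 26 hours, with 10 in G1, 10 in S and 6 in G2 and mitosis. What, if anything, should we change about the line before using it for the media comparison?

Geminin, Cdt1 and SLBP are all working parts of the cycle we want to time, so extra copies could in principle alter origin licensing or histone production. We take these names to mean the standard reporter fragments, however, which keep the degradation signals and omit the domains needed for those activities. The fragments still occupy the cell's ubiquitin ligases, but with low-multiplicity transduction we expect that load to be small.

The tracking marker deserves the same thought because it is present throughout the cycle. A tagged histone or DNA dye could disturb chromatin or replication, whereas our Maroon carries only a localization signal, and moderate expression should place little demand on nuclear import. It will disperse when the nuclear envelope breaks down, briefly making tracking harder, but that also marks mitosis, and we are reporting G2 and mitosis together. Exciting four fluorescent proteins could cause damage that lengthens the cycle, which is what our passing light-dose controls argue against.

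Sorting on Clover selects for cycle position as well as transduction, since positive cells are mostly in S or G2. That partial synchrony should fade during expansion, freezing and recovery. The sort does not directly establish that mKO2 and mTurquoise2 are present, and lentiviruses can lose sequence by recombination between repeats. However, the closely related Clover and mTurquoise2 are on separate viruses, and widespread loss of either unsorted reporter would have spoiled the agreement with EdU and DNA content. Using a pool also keeps any single insertion site from setting our baseline.

A 26-hour cycle divided into 10, 10 and 6 hours is plausible for U2OS, and 60 hours should let us follow complete cycles for most cells born early in a movie. These results do not prove that the line has exactly the parental timing, but our question is how the same line responds to different media, and nothing here points to a reporter effect likely to distort that comparison.

We are fairly confident that the line is fit for this purpose. We will leave it unchanged and begin the media comparison from our early frozen stocks.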